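Dear colleague,

When does leaving something out fail to remove it? Malaria parasites need glucose to release male gametes, yet release them happily in glucose-free medium, because the customary serum brings enough sugar. Omitting serum makes release erratic, probably because it provides something else useful. Keeping about 0.1% preserves reliable release while exposing the need for glucose.

Maltose-binding protein offers another example. It normally closes around maltose, but when purified from mammalian cells it can arrive already shut, probably around a molecule from its host. Adding maltose then does nothing. In both cases, the supposedly untreated sample appears to have had its treatment beforehand.

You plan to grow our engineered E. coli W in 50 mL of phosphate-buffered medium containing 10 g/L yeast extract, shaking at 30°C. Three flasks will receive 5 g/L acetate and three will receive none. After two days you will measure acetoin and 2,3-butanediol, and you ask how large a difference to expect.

Your comparison also assumes that the unfed group lacks what the fed group receives, and it will shrink to the extent that this is false. Yeast extract brings usable carbon as serum brings sugar. Expect growth and product in all six flasks, with perhaps very little between the sets. Like the protein that ignores maltose, a capable strain could seem unresponsive.

Your acetate-free flasks are the right control, but they can only tell you that conversion is poor. Improving it takes a different medium. I wouldn't simply copy the serum remedy, since low extract doses are untested here. Start with well-buffered mineral medium, trace metals, vitamins and a single 0.88 g/L dose of aspartate. Choose a host lacking ldhA and adhE if you can, as those deletions are useful even with good aeration. Inoculate washed cells at OD600 0.5, keep both sets of flasks, and look for a difference of roughly 0.25 g/L in the summed products.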